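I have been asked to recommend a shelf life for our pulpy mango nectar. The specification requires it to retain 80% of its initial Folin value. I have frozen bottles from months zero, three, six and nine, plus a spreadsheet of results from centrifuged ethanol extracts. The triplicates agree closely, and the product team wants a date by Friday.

Before fitting a curve, I need to know what left with the pellets. Pulp can hold reactive compounds even after solvent extraction. If its share changes during storage, the supernatants will give me the wrong retention. Losses can reach about a third, enough to swamp our allowed decline, and close triplicates would not expose them. I should therefore react the extracts with their solids present.

1. I will sonicate one volume of nectar with four volumes of ethanol for 30 minutes.
2. I will resuspend before every dilution and transfer, then run the entire Folin reaction on cloudy aliquots.
3. Once the colour has developed, I will filter through 0.22 μm Nylon 66 and read promptly at 760 nm, staggering tubes to equalise reaction times. Standards and reagent blanks get the same handling.
4. I will calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope.
5. My controls will be filtered versus unfiltered reacted standards for dye binding, a filtered sample blank without colour reagent, and two dilutions that should agree.

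Support for this approach is narrow, and mango may behave differently. I will split extracts, including months zero and nine, and find the shortfall as 100 × (1 − result clarified before / result clarified after). A soluble spike cannot settle this, because it may be recovered perfectly while the pulp's own compounds are lost.

If the shortfall is negligible throughout, the spreadsheet stands. Otherwise I need the new measurements, since no single multiplier repairs a varying loss. Retention is then 100 × stored value / initial value, and I will recommend the last age before it falls below 80%, allowing for uncertainty. I will call it retention of Folin response, because ascorbate contributes too.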